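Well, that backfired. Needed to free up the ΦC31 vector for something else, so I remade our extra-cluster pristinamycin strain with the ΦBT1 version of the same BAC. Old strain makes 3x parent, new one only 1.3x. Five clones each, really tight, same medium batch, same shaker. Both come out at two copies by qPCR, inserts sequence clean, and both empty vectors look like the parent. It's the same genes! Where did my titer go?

Most likely you lost it to the integration site. ΦC31 and ΦBT1 use different attB sites, and the same cluster can be expressed severalfold differently depending on where it sits in the chromosome. Your original 3x may therefore have owed more to location than to copy number, though this varies between strains and needs checking in yours. Five tight clones argue against a stray mutation, and your empty vectors show that insertion alone is harmless, but they can't tell you how well each site expresses its cargo.

I'd consider these causes, in order:

- The ΦBT1 site is a poorer location for expression. The fix is to move the cluster back.
- The backbones differ in more than the integrase. A marker or integrase promoter could be reading into the cluster in only one version. Compare the maps, including insert orientation, and match the old arrangement if they differ.
- The old strain has something extra, such as a helpful background mutation. This mainly matters if its five clones came from one exconjugant or an older parent stock. Fresh ΦC31 exconjugants in today's parent will settle it.

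The quickest informative experiment is RT-qPCR on the parent and both strains, just before and during production. Use a pathway regulator, one PI gene and one PII gene carried on the BAC, normalized to hrdB. Lower transcripts throughout the new strain's cluster would fit a position effect, while a difference concentrated next to the vector suggests readthrough, which RT-PCR across that junction can check. Confirm attL and attR by PCR too, since two copies by qPCR doesn't exclude integration at a pseudo-attB site. Quantify PI and PII separately by HPLC if you aren't already, in case only one dropped.

Practically, I'd go back to the old strain and put your other construct on ΦBT1, since the two systems are compatible given different markers. If that construct really needs ΦC31, try expressing a pathway activator such as papR2 from ermE*p in the new strain, or place the cluster near the ΦC31 locus through an engineered landing site.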